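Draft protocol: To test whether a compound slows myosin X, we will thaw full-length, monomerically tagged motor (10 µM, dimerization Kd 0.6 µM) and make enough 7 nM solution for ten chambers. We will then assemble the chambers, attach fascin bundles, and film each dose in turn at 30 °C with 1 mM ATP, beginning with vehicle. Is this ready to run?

Comments: The order of work leaves a reversible pair standing far below its Kd for a varying time. Dilution fixes how many pairs will eventually remain, while the wait determines how much of the initial surplus is still there to use.

Here pairing starts near 84% and falls towards 2% while you build chambers. You could have too few runs to measure speed, or mistake a decline across the session for an effect of dose.

There is no need to change construct. Despite its weak pairing and autoinhibition, full-length myosin X provides enough runs without cargo if diluted at the last moment, probably because dimers from the stock linger. Their lifetime is unknown and can't be read from the Kd, so revise as follows.

1. Keep the motor at 10 µM while preparing the chambers.
2. Make a separate 7 nM dilution for each, with compound or vehicle, and load it immediately.
3. With vehicle first, count runs per actin length per minute in successive unbleached fields to find the usable period.
4. Film every dose within that period, after the same delay, at 5–10 frames per second.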